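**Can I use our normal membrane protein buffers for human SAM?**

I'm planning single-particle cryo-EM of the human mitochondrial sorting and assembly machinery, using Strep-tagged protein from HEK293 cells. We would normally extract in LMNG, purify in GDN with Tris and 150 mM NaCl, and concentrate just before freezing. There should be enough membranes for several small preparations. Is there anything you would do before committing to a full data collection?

**Best answer:** Make your normal preparation, concentrate it, and run blue-native PAGE to see the sizes of the intact complexes. If they are mostly complete single copies, keep your buffers.

The reason to look is that SAM from the fungus Thermothelomyces thermophilus forms artificial dimers in those detergents, and adding 200 mM arginine early shifts it toward single complexes. Whether human SAM behaves likewise is unsettled. If it does, going straight to the microscope could give you the structure of an artificial pair.

Should unwanted dimers appear, divide one membrane batch three ways. Purify with no additive, with 200 mM arginine, and with 200 mM extra NaCl, maintaining each condition from extraction through affinity elution at matched pH. Compare the concentrated products on one gel.

Choose arginine if it alone helps, or either additive if salt does equally well. If neither works, try another detergent or nanodiscs. Confirm by SDS-PAGE that your chosen preparation retains its subunits, and collect data once intact single complexes are in the majority.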